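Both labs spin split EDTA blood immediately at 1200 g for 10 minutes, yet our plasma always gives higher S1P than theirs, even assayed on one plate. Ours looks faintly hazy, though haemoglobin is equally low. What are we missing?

You're most likely carrying over platelets. A single 1200 g spin can leave plenty behind, and how many differs between labs even at the same settings. They make plasma hazy without raising haemoglobin, and their S1P ends up in your extract. Split blood makes lipaemia unlikely, and the shared plate rules out calibration.

I'd look for the difference in this order:

1. You may be harvesting closer to the buffy coat. Taking the last bit of plasma, or pouring it off, collects many more platelets. Pipette slowly from the top and leave at least 5 mm above the cells.

2. Your brake may be stirring the cells back up, or a fixed-angle rotor may leave a sloping layer that slumps. Use a swing-out rotor with a low brake or none, and carry the tubes upright.

3. The spins may not really match. Confirm that yours is set to 1200 g rather than 1200 rpm, with the right rotor selected. Compare temperature and fill height too, since cold or taller samples clear more slowly, and ask whether they do a second spin they haven't mentioned.

The quickest test is to divide some fresh, hazy plasma, respin half at 2,500 g for 15 minutes, and measure platelets and S1P in both halves alongside the other lab's plasma. A small pellet, clearer plasma and S1P falling to their level would settle it. Do this before freezing, because thawing ruptures platelets and a later spin won't remove the S1P they've released.

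For the lasting fix, have both labs transfer the plasma to a clean tube, add that second spin at the same temperature, and leave the bottom tenth behind. Aim for fewer than 10,000 platelets per microlitre. If you'd rather use one long, hard spin of whole blood, check it on split samples first. That may raise S1P slightly in citrate, though it varies between labs and may not apply to EDTA.

If the counts match but S1P still differs, swap operators for one split draw to see whether the gap follows the person or the equipment, and compare time to plasma removal. Flag your existing frozen samples and avoid applying a single correction factor, because carryover varies from tube to tube.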